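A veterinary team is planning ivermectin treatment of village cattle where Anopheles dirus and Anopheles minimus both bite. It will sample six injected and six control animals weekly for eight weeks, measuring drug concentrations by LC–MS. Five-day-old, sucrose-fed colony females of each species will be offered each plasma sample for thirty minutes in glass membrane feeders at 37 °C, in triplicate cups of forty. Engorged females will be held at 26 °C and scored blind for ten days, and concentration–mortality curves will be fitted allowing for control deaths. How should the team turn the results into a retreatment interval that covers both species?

An interval covering both species is set by whichever stops dying first. That will probably be Anopheles dirus, although the feeds should decide, and pooling the species would risk leaving the more tolerant one uncovered for much of each cycle.

Several possible distortions look small. Ivermectin sticks to glass, but plasma proteins should keep most of it in solution for thirty minutes. Anticoagulant can affect feeding and survival, but control plasma contains it too. Active metabolites could add killing that the parent drug measurement misses, yet they are present in these samples, so mortality against time since injection already includes them.

The plasma itself is harder to dismiss, because it serves as the whole meal as well as carrying the drug. Ivermectin is generally more concentrated in plasma than in whole blood, so an equal volume delivers a larger dose. Removing the red cells also removes most of the protein and may change meal size, fluid excretion and digestion. Controls correct for deaths caused by that diet, but cannot reveal altered drug uptake or sensitivity. The size and even the direction of the net error are uncertain, and it may differ between species. On the slowly falling tail of the drug curve, a modest shift in potency could move the interval by a week or so.

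The team should therefore add direct feeds, holding cups of both species against the same treated and control cattle at the first four weekly bleeds, and use these to calibrate the plasma curves. With a target fixed beforehand, such as 50% control-corrected mortality by day ten, it should estimate when each species falls below that target, treating the animal as the replicate. The retreatment interval is the lower confidence limit of the earlier crossing. If that is shorter than permitted dosing and withdrawal periods allow, this regimen cannot continuously cover both species.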